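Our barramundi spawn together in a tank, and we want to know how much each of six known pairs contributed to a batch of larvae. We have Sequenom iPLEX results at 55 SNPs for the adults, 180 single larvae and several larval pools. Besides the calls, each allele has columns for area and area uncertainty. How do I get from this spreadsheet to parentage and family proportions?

An allele that a fish lacks often still receives a small peak area, probably from baseline noise. Raw ratios therefore scatter homozygotes toward the middle. Taking off the uncertainty can pull them together while leaving heterozygotes nearly unchanged.

1. In all samples, set x = area_A − uncertainty_A and y = area_B − uncertainty_B. Mark x + y below about 3 as missing, then zero any negatives.
2. Compute p = atan2(y, x)/(π/2) in radians, and get each SNP's genotype means and standard deviations from called fish.
3. Convert pools by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside. All three anchors matter, because heterozygote correction alone cannot fix a BB cluster lying well below 1.
4. Fit pool frequencies to pair mean frequencies by nonnegative least squares, weighting by the squared Welch t between the bracketing clusters. Rescale to sum to one, and expect rough shares.
5. For single larvae, normalise the three normal densities into genotype probabilities, and run parentage with and without 1% genotype error.

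Evidence for subtraction is thin, so confirm in before-and-after plots that your clusters tighten.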